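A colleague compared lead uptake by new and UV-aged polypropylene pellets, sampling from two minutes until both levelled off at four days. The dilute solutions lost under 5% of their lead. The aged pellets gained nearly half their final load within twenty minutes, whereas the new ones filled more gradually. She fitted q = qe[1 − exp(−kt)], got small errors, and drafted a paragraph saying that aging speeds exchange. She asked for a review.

Nearly half the load arrived in twenty minutes, yet the rest took days. A single exponential that began so quickly would finish within hours. This suggests a transient of high flux while diffusion layers form inside the polymer. A curve pinned to zero accommodates it by raising k, sometimes about tenfold, while overall errors stay small. The inflation differs between materials, so the aged pellets could really have the lower constant.

She should remove (0,0) from both series and fit q = qe − (qe − q0)exp(−kt), leaving q0 free. Although her pellets started clean, q0 stands for rapid early uptake, and retaining the origin would bring back much of the bias.

Her early samples also let her fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated numerically from q(0) = 0. All parameters must be positive, including the initial rate r0 and relaxation time τ. She should prefer this model if it removes the early misfit consistently across starting values. The paragraph on aging should wait until she has compared the refitted constants.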